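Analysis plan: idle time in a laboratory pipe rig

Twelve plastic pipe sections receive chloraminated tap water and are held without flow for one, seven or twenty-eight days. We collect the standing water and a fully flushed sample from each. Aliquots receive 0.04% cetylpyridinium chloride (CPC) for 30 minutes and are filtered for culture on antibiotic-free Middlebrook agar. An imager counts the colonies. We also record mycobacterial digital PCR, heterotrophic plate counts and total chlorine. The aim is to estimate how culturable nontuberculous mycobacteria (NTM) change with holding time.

The response variable will be the count adjusted for colony identity. CPC removes only part of the competing flora, so as that flora grows during a long hold, its survivors can fill the plates. The NTM share may be three quarters or more in clean water and below a tenth in stagnant water. A curve fitted to imager totals could therefore mostly describe other bacteria.

1. We will flag samples by heterotrophic count, read alongside chlorine. Thousands of CFU/mL suggest poor selectivity. This guide rests on limited evidence, so we will check it against our own NTM shares. Digital PCR will not clear a flag, because NTM and competitors can increase together.

2. Long holds will be plated at several volumes, aiming for 1–300 colonies per plate. We will run antibiotic-containing medium in parallel and check its NTM recovery.

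3. We will number the imaged colonies and randomly select at least 10% per sample. Where NTM are scarce we will select more, since zero among n picks still permits a share near 3/n.

4. Isolates will undergo bead-beating extraction and MALDI-TOF against a mycobacterial library, with a mycobacterial positive control. NTM, other organisms, unidentified isolates and failed subcultures will be tallied separately. Unidentified isolates will be acid-fast stained or sequenced.

5. We will calculate adjusted CFU/L = presumptive CFU/L × (NTM isolates ÷ isolates analyzed). Every sample supplies its own fraction, because one pooled fraction would preserve any false trend.

6. We will plot both counts against holding time, separately for standing and flushed water, and state the numbers analyzed.

Low adjusted counts paired with high PCR will be reported as compromised cultures, with both values shown. They cannot establish an NTM decline, because overgrowth masks colonies, CPC kills some NTM, and PCR includes dead cells.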